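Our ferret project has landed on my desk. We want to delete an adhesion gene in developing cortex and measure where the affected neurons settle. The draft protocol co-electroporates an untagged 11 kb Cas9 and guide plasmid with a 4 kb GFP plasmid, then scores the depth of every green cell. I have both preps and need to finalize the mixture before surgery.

I cannot assume green means Cas9. Small DNA apparently penetrates farther from the ventricle, so GFP should also label earlier-born, deeper neurons, while Cas9 favors later-born, superficial ones, opposite to the dilution prediction. Deep, unedited cells could masquerade as stalled mutants, even with equal molarity.

I will pad the reporter to 11 kb, confirm similar supercoiling on an uncut gel and mix equimolar amounts, staying within 4 µg/µL total. The evidence comes from a few mice, so I will first check that two 11 kb fluorescent plasmids co-express in ferret without a depth offset.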